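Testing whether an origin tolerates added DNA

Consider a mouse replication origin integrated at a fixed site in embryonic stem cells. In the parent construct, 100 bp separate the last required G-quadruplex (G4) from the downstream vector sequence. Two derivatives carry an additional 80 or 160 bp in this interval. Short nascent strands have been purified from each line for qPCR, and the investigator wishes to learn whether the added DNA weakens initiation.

Nascent strand abundance forms a peak around an origin, so a qPCR value reflects both the origin's strength and the amplicon's position. Despite the length of the strands, a displacement of under 200 bp can alter the value roughly twofold. Here, insertions push a common vector amplicon away from the motifs and could make an unimpaired origin look weak.

The remedy is to hold distance constant. Take the 3′ end of the last required G4 as zero and count downstream along the G-rich strand. For a chosen distance D and an intervening length L, centre the amplicon D − L bp into the vector. With D at 330 bp, the three midpoints lie 230, 150 and 70 bp into it. Match within about 20 bp.

Calibrate each pair on the corresponding genomic DNA, express enrichment per copy relative to a strong endogenous origin, and measure background about 5 kb away.

Evidence for the effect's size is limited, so profile at least two clones per construct with all applicable pairs. Consistently lower values at matched distances support weakening, provided the peak has not moved or spread.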